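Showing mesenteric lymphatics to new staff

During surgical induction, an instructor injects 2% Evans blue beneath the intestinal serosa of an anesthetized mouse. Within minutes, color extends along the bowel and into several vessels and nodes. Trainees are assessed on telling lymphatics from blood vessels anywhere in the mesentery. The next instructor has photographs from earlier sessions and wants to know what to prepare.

Dye spread matters when assigning one segment to its node. That task calls for Chinese calligraphy ink, which stays local and, unlike India ink or graphite, visibly drains. These trainees only need to recognize lymphatics anywhere, so proceed as usual.

1. Prepare 2% Evans blue, because its spread displays plenty of vessels.
2. Expose the mesentery first, so that trainees can watch them fill.
3. Raise a small subserosal pocket, which confirms that you avoided the lumen.
4. Wait a few minutes for drainage, then compare blue lymphatics with neighboring red blood vessels.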